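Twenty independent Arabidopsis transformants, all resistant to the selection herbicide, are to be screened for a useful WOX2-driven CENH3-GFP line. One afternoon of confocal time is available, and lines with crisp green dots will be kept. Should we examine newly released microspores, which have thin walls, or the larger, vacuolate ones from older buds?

This screen accepts any light of the right colour. Material that contributes its own signal, differently at different times, can defeat such a test, much as the fading colour of wood hydrolysate hides bacterial growth in optical density measurements.

The changing background here is an autofluorescent dot, which can occur in meiocytes, tetrads and young microspores without a transgene. Silent lines could pass, and good lines would look no better, because WOX2 labelling begins later.

Choose the older spores. The dot is lost at the mid-uninucleate stage, although reports are mixed, so verify this in nontransgenic buds at the screening settings. Keep lines showing about five clear dots in late uninucleate spores, while the single nucleus remains decondensed and before mitotic doublets form.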